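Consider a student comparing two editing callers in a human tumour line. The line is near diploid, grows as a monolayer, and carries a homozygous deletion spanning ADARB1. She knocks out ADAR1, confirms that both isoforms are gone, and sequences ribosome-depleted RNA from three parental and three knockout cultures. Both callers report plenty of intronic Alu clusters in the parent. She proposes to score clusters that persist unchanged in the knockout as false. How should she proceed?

Ask what could still edit RNA in her control. An ADAR1 knockout misleads when ADAR2 remains, since that enzyme can preserve approaching half of clustered Alu editing, largely intronic. But ADARB1 is the gene for ADAR2, and her cells have no copy. Her knockout already lacks both active enzymes, so her proposal is sound and she needs no further cell line.

She begins by pooling the parental replicates and finding clusters with each caller. She joins regions of one mismatch type lying within 100 nucleotides and asks for five sites to start with. If she ignores strand, she includes T-to-C alongside A-to-G. She treats C-to-T and G-to-A the same way, adjusting her cutoffs until these noise controls form just a few percent of what she keeps.

Next she measures those same regions in both genotypes, taking E as G/(A+G) over reference adenosines. Regions with too few reads are set aside, because missing coverage tells her nothing about editing.

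Then she scores them. Where 1 − E(knockout)/E(parent) is 0.85 or more, the cluster is accepted. Where E hardly moves, it is false, just as she proposed. Anything between is ambiguous. For each caller she reports accepted clusters divided by accepted plus false, with the ambiguous count beside it. She can attribute the accepted editing to ADAR1. Her ranking covers clusters only, since the five-site rule drops real isolated sites.

Finally, she calls clusters from scratch in the knockout. Accounts of residual editing differ among labs, and this is a cheap way to verify a control, one you should use on your own data too. Editing-type transitions should be about as common as the control transitions. With that routine check done, she can choose her caller.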